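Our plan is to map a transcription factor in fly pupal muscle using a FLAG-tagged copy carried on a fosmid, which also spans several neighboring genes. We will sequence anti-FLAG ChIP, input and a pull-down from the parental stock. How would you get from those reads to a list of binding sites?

Reads from a genomic transgene align to the native region it was cloned from. With BAC-expressed Atf3 in flies, that region collects around a quarter of calls despite input and transgene-free controls. Whether your fosmid does likewise is unknown, so call peaks and count those within its boundaries. Compare that with total peaks × insert length / mappable genome size, and with equally long flanks. If there is no excess, keep them and flag the region. If they pile up, withhold them, reinstating and reporting only those with added evidence, such as a motif learned from your other peaks.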